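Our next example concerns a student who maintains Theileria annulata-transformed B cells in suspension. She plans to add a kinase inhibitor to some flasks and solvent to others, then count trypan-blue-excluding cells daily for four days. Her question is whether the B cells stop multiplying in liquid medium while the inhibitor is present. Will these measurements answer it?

They will. You may recall that host counts mislead when they stand in for the parasite, since a compound can sharply reduce Theileria load while the cells carry on dividing for days. Someone asking about antiparasitic activity therefore has to count parasite nuclei. But listen to her question. She is asking whether B cells multiply, so the thing she counts is the outcome itself.

She should seed replicate flasks at equal density, low enough that the controls have room to grow for four days, and match the solvent concentration throughout. Each day she should mix the flasks well, count live cells, and plot the numbers on a logarithmic axis, allowing for any dilutions. A line that climbs alongside the control means growth continues. A shallower line means it has slowed, and a flat or falling line means net multiplication has stopped.

Parasite staining would add work without changing any of those readings. She should run the growth curves as planned and report the inhibitor's effect on proliferation in liquid culture.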